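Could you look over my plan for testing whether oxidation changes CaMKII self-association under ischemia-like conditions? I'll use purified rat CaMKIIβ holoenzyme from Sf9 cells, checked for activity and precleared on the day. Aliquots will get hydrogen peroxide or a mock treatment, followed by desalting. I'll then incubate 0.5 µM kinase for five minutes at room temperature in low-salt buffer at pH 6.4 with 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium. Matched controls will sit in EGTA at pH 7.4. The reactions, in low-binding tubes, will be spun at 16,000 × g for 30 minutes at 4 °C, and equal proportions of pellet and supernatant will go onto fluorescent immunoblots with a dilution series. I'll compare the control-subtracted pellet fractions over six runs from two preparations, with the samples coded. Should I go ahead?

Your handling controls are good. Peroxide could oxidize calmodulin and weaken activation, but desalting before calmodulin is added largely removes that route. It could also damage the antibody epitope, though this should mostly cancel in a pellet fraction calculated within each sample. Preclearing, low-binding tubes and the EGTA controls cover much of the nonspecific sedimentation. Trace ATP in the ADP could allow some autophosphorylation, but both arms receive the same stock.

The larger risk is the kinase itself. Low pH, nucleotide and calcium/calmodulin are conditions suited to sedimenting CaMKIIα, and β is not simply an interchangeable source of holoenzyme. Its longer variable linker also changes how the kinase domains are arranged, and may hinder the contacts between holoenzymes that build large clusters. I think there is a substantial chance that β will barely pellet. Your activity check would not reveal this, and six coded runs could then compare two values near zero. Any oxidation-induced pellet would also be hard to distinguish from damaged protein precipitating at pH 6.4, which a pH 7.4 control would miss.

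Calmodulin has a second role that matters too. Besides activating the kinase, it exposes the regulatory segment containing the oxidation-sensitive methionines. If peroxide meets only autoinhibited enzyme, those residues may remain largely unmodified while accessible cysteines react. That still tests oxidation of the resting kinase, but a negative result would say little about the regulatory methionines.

Before giving up on β, it is worth asking whether an empty pellet would mean no clusters or just clusters that sediment too slowly. Running α beside it cannot distinguish these, whereas spinning the same β reaction harder can. The answer rests on a small amount of experimental evidence and is not something the linker length predicts: β does self-associate, more weakly than α, but its clusters mostly remain suspended at 16,000 × g. Ultracentrifugation brings out the induced increase.

Keep β, preclear it at 100,000 × g for 45 minutes, and spin the reactions at 100,000 × g for 30 minutes at 4 °C. Split the first mock-treated reaction and its control between the two forces to verify a signal above the free-holoenzyme background. Also include EGTA controls at pH 6.4 for both treatments, so that acid precipitation of oxidized protein is subtracted. With those changes, run the series, and describe the result as applying to kinase oxidized in its resting state.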